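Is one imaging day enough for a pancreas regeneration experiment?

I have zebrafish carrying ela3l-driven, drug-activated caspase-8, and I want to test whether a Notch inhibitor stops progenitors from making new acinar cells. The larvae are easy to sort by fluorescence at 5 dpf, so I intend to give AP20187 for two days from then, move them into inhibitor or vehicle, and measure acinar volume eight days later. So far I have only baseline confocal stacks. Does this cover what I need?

You could end up crediting progenitors with tissue that grew from missed acinar cells. Despite its bright reporter, the pancreas proliferates rapidly until about 7 dpf. Expect your schedule to leave around a twentieth of the tissue, which soon starts dividing. Partial and virtually complete ablations both recover to roughly a quarter of normal volume by day 8, so your endpoint would hide the problem.

1. Apply 5 µM AP20187 at 7 dpf and wash out at 9 dpf. This is the change that matters most.
2. If your rearing conditions alter growth, give untreated larvae 48-hour EdU pulses at successive ages. Find where labeling falls and pilot ablations on either side.
3. Collect larvae 0, 2, 4, 6 and 8 days after washout, each after 48 hours of EdU. Divide treated acinar volume by age-matched, unablated control volume.
4. Assess completeness on days 2–4, since dying cells are still being cleared at washout.
5. Count cells with a nuclear reporter so that fluorescent clumps are not scored as survivors. Verify loss by ela3l and trypsin qPCR.
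6. In ablated larvae without inhibitor, look for reporter-positive, EdU-positive cells through day 4. There should be almost none. If they are common, start later. Extra drug cannot kill a cell that has yet to express the transgene.
7. Add a ptf1a reporter or carboxypeptidase A staining to reveal the handful of ptf1a-positive, ela3l-negative cells that persist in the pancreatic head.

Recovery should stall for about four days and accelerate on days 6–8, which is where I would look for your inhibitor's effect.

Those spared cells are the likely source of recovery, and late transgene activation probably explains escape from early treatment, but both ideas still need permanent lineage tracing. Nor is 7–9 dpf a proven optimum, so keep the early checks.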